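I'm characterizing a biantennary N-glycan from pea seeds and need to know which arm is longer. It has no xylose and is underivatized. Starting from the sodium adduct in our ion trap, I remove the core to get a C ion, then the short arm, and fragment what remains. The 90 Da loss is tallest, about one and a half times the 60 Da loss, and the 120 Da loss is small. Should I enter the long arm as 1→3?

A sodiated 1→6-linked reducing mannose fragments differently depending on how the ion was made. Its 60, 90 and 120 Da losses normally run about 5:3.5:1, but become about 4:6:1 when the 3-arm has just been cleaved off. Your spectrum therefore fits a longer 6-arm, with no mixture required. Reserve 1→3 for a 90 Da loss at least five times each of the others. To confirm, take the short arm off first and the core last, and look for a return to 5:3.5:1. The evidence for these ratios is narrow, so also run a known glycan on your trap.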